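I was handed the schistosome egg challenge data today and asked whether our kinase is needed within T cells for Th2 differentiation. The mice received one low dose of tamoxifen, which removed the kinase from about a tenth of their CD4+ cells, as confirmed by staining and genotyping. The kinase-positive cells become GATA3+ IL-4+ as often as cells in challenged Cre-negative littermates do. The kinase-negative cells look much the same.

Nine in ten cells still have the kinase, and they respond normally. I would distrust matching phenotypes if a deleted majority had left the few intact cells short of IL-4, making everything fail together. Here the inducing signal is evidently available, so the neighbors are sound controls and I do not need chimeras.

I will compare GATA3+ IL-4+ frequencies between deleted and intact cells, paired by mouse. If the confidence interval excludes a meaningful deficit, I will report no detectable intrinsic requirement under this challenge.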